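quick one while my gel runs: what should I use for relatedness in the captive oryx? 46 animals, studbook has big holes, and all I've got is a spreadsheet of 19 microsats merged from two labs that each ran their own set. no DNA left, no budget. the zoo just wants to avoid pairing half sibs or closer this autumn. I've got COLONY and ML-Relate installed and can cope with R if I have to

Use ML-Relate, since it gives you a value for every possible pair and copes with overlapping generations better than COLONY's sibship model.

Check the merge first. If the labs typed different animals, the same allele may be sized a few bases apart, making animals from one lab look related and hiding true relatives across labs. Compare allele frequencies by lab at each locus, using any animals typed twice or known dam and calf pairs to confirm offsets. Correct clear shifts and drop loci you can't reconcile. If they typed different loci on the same animals, check that the IDs match and no marker appears twice. One repeat can go by two names with different primers, and counting it twice overstates your confidence. Look for two markers whose alleles differ by a constant size in nearly every animal, and keep the more complete one.

Then run ML-Relate's heterozygote deficiency test, flag loci with convincing null alleles, and get both r and the 95% relationship confidence sets for each male and female pair. Half sibs average 0.25, but estimates from 19 loci are noisy, so I'd avoid pairs above about 0.125. Prefer those near zero whose confidence set contains only "unrelated". If that leaves too few, take the lowest r values and mark them as uncertain. Any close relationship known from the studbook should veto a pairing regardless.

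Use COLONY as a cross-check, with full likelihood, both sexes polygamous, inbreeding allowed, an error rate around 0.02 and three medium runs with different seeds. Give it the known dams and restrict candidate parents by birth date, then avoid any pair it repeatedly calls siblings or parent and offspring. R is only worth the trouble if you want to simulate how often half sibs slip under your cutoff, which the related package can do.

Send the zoo a list of preferred, uncertain and avoid pairings, and tell them that r is relative to this herd, so zero doesn't guarantee no shared ancestry.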